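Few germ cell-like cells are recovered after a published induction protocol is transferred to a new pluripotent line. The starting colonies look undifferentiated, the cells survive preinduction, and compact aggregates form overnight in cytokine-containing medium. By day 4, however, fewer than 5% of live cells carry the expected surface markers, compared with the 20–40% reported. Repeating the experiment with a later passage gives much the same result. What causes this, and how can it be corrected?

Most likely, the preinduction does not suit this line. Germ cell competence is brief, and lines differ in their WNT and Activin responses. Assuming human cells, run a proven line alongside and try these in order:

- Retune preinduction, comparing 24, 36, 48 and 60 hours for an iMeLC protocol, then 1.5, 3 and 5 µM CHIR.
- If the proven line also fails, replace the BMP4 and check the serum replacement lot. Aggregates form even without active BMP4.
- Stain for SOX17, TFAP2C and OCT4. Plentiful triple-positive cells implicate the flow antibodies or dissociation, while abundant FOXA2 suggests excessive preinduction.

If yields stay low, adapt the line to the published maintenance medium and substrate for three passages, check its karyotype, then try another clone, since some are inherently poor inducers. If your preinduction already contains BMP4, as in rhinoceros protocols but not standard human ones, also test lower aggregate doses, including zero, since further BMP4 may suppress induction in some lines.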